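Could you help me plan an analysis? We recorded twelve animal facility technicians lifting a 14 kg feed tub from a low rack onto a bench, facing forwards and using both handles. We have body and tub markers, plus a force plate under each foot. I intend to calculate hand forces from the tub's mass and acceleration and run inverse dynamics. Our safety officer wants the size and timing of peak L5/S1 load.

A quick analysis would probably overstate the peaks, by up to about 25%, and put them too close to pickup and placement. Giving each hand F = −(m/2)(a − g), with tub mass m, acceleration a and gravity vector g, assigns full weight while the rack or bench still carries some.

Since you need peaks, record trials with six-axis load cells in the handles, synchronised with the plates. Use the tub markers to transform forces, moments and application points into laboratory coordinates. Apply these throughout, without also adding the tub's mass.

For your existing recordings:

1. Find pickup and placement from the tub's vertical trajectory, and divide that interval into quarters.
2. Extract early and late peaks separately, treating those in the outer quarters as provisional.
3. Check that the maximum vertical pelvis residual, the model's artificial balancing force, stays below 5% of peak net external force. Distrust loads at any spike, even if whole-phase averages look fine.

Findings differ between laboratories, so compare both calculations on your instrumented trials before advising the safety officer.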